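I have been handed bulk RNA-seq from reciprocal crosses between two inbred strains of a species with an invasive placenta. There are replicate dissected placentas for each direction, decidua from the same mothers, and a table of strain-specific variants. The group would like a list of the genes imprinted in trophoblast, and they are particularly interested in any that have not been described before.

Above all, I must establish which cells express each new maternal candidate. The narrow maternal layer against the trophoblast travels with the placenta but is swamped in bulk decidua. Its genes can survive correction and look imprinted in both crosses, even with the overall ratio at 50:50.

I'll use in situ hybridization or spatial single-cell data. Any expression in that layer makes the bulk ratio uninterpretable, whether or not trophoblast also expresses the gene. A call then needs allele counts from cultured trophoblast or cells genotyped as fetal.

To get the shortlist, I'll take one strain's share when maternal minus its share when paternal, then subtract c × r. Here r is decidual over placental expression, and c is the slope of bias against r among biallelic genes. I'll require a significant, replicated absolute bias of at least 0.4, r no greater than 3, and no blood enrichment for novel genes. New maternal calls must also reach 0.7 under my highest c.

Even those stay marked unresolved, outside the imprinted list, until fetal cells confirm them.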